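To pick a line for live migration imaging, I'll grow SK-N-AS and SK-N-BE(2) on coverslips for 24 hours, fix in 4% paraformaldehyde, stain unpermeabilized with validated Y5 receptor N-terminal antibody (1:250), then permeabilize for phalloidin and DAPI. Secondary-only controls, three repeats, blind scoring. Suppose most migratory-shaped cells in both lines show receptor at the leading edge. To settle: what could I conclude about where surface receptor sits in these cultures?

If I imagine this conclusion turning out wrong despite clean secondary-only controls, I first look at fixation. Paraformaldehyde can make some membranes leaky, so an antibody might reach internal receptor, and omitting the primary would never reveal that. But the N-terminal epitope faces the lumen of internal vesicles, so the antibody would have to cross two membranes without detergent. To mislead me, that would have to happen in most cells and mainly at their fronts. I think that is unlikely, and substantial leakage would probably give itself away as perinuclear staining. The deliberate permeabilization comes after the receptor staining, so it does not open that route.

Next I consider geometry. A ruffled leading edge packs extra membrane into each pixel, so evenly distributed receptor can look brighter there. That could plausibly account for a modest intensity difference, and I would want a general membrane marker before claiming more receptor per unit of membrane. It would not make receptor appear where there is none, so the finding that surface receptor is present at the edge survives.

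Finally, could the pattern be a product of long culture, unlike cells fresh from a tumour? It could, but I am asking about these cultures in order to choose one of them for imaging. Even a large difference from tumours would leave that answer unchanged.

I could therefore conclude that, after 24 hours on coverslips, surface Y5 receptor is present at the leading edge of most migratory-shaped cells in both SK-N-AS and SK-N-BE(2). Fixed shapes do not establish that those cells were moving or that the receptor steers them. Both lines qualify for live imaging on this criterion, and I would choose between them on motility and how easily single cells can be followed.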